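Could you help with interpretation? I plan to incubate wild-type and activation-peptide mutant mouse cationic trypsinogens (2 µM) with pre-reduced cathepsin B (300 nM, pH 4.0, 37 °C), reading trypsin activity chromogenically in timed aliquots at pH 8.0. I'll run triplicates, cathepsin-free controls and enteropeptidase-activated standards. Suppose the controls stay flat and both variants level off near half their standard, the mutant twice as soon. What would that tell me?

Cathepsin B generates trypsin by removing the activation peptide, but it can also cut elsewhere and give inactive products. Trypsin itself works very poorly at pH 4.0, so autoactivation and self-digestion should be slow, and your flat controls support that for autoactivation. Each aliquot therefore reports the active trypsin accumulated so far, while the enteropeptidase standard shows how much that preparation could yield. Misfolded protein that neither enzyme can activate is already allowed for by this comparison.

The feature that deserves thought is the plateau at one half, since reaching a plateau early need not mean activating faster. A mutant that was merely destroyed more quickly would also finish sooner, but it would finish lower. Yours reaches the same height in half the time, so, for curves of similar shape, it must be producing trypsin about twice as fast. Loss of cathepsin B activity is also a poor explanation on its own, because both reactions would then stop at about the same time, with the faster one higher.

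The remaining half might have been cut unproductively, in which case both kinds of cleavage would be faster in the mutant, or it might have become unavailable for activation in acid. The curves cannot identify its fate, although a reducing gel of the endpoint samples would distinguish fragments from intact zymogen if you wanted to know. Neither possibility changes the rate comparison.

You could conclude that, under these conditions, cathepsin B activates the mutant about twice as fast as wild type, with no improvement in final yield. Express each time course as a percentage of its own standard, take the initial slopes from the early points, and report their ratio with the variation among triplicates. Give the roughly 50% plateau separately, because a single late measurement would make the two variants look identical.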